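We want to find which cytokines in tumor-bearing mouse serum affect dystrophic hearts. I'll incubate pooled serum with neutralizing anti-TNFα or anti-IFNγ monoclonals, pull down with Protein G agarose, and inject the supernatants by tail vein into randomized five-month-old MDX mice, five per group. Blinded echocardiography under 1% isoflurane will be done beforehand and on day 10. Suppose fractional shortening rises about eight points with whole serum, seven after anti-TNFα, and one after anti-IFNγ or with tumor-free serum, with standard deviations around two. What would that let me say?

With five mice per group and standard deviations around two, the standard error of a difference between groups is about 1.3 points, giving a 95% interval of roughly three points either way. The seven-point gap between whole and tumor-free serum is well beyond that, as is the seven-point loss after IFNγ depletion. The one-point loss after TNFα depletion is within the noise.

Whole serum hasn't been through the pull-down, so it is natural to ask whether incubation, dilution or adsorption to the beads could destroy the activity regardless of the antibody's target. Protein G will also remove some of the serum's own IgG. But if any of that were responsible, both depleted sera would lose their effect. The anti-TNFα serum goes through the same handling with the same beads and still gives seven of the eight points, so it serves as your control for the procedure. The six-point difference between the two depleted sera follows the antibody used.

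Tumor-free serum shows that injection, ordinary serum components and ten days of aging contribute little. Randomization, blinded imaging and matched anesthesia make the comparisons between groups fair.

Depletion tests whether a component is needed, so the conclusion concerns dependence on IFNγ. Whether IFNγ alone would reproduce the effect is a separate question, which recombinant cytokine could answer.

You could say that serum from tumor-bearing mice improves fractional shortening in MDX mice at day 10, and that IFNγ is required for most or all of that improvement, since removing it brings the response down to that seen with tumor-free serum. TNFα depletion leaves the benefit largely intact, although groups of five could miss a small contribution. Of the two cytokines tested, IFNγ is the one on which the effect depends.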